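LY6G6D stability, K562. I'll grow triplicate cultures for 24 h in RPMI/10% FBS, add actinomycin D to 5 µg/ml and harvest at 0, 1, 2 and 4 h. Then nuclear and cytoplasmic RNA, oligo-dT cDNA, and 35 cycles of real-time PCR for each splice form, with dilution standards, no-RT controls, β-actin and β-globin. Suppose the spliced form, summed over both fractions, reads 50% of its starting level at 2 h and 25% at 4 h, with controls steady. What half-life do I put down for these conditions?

A fall to 50% at 2 h and 25% at 4 h represents two halvings in equal intervals, with a first-order rate constant of about 0.35 per hour. This equals the decay rate provided that little new spliced RNA appears during the chase.

Continuing transcription is the first possible source. Actinomycin D at 5 µg/ml is about 4 µM, a dose that ordinarily blocks polymerase II within minutes, which is short beside a two-hour halving. The drug is also unlikely to run out. Each millilitre contains 4 nmol, against roughly 10 nmol of DNA base pairs in half a million K562 cells, and sparse binding is enough to obstruct elongation. For a true one-hour half-life to read 50% at 2 h, a third of transcription would have to persist. The curve would then flatten towards 33% and read about 38% at 4 h, well above the observed 25%.

The second source is existing intron-containing RNA that is spliced after the block. A pool large enough to matter would tend to produce an early shoulder followed by faster loss. The equal successive halvings give no sign of that, and the 1 h sample should read about 71% if decay is simple. Nuclear export cannot masquerade as decay, because the two fractions are summed.

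Reference RNA could also decay and flatten a normalised curve, but the controls are steady. The target changes by about one PCR cycle per halving, which is measurable within the dilution standards, while the no-RT controls cover a DNA background.

The value to record is a half-life of about 2 h for spliced LY6G6D mRNA in K562, measured as total nuclear plus cytoplasmic polyadenylated RNA under 5 µg/ml actinomycin D.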